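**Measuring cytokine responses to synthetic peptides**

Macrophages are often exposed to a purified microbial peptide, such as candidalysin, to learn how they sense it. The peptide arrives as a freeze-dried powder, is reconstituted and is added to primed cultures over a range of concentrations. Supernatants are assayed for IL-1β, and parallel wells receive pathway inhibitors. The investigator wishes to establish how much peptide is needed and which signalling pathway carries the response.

Both conclusions depend on the first solvent to touch the powder. Water is customary, but it can leave a hydrophobic peptide suspended as particles a few micrometres across. Candidalysin prepared this way may seem about ten times less potent, while phagocytosis of the particles can introduce NLRP3 dependence that the dissolved peptide lacks.

A strongly positive mean hydropathy (GRAVY) is the warning sign. Such peptides should go straight into neat DMSO, because adding some afterwards may not disperse the solid. For 1 mM, the volume in µL equals 1,000,000 × net peptide mass in mg ÷ molecular weight.

A hundredfold-concentrated series is made in DMSO, diluted 1:50 into serum-free medium and added, 50 µL at a time, to wells containing 50 µL. The resulting 1% DMSO must be tolerated and matched in controls. A three-hour pilot spanning 0.1–10 µM, with LDH measured alongside IL-1β, locates the rising part of the curve. For candidalysin, expect to work near 1 µM or lower.

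Four checks precede any mechanistic claim. First, working dilutions should show no microparticles at 200×, compared with vehicle and a soluble control peptide, although nanoparticles may remain. Second, 100 µL of stock is centrifuged for five minutes at 100 × g. The upper 80 µL is withdrawn, the remainder is returned to 100 µL in the same solvent, and equal volumes are tested against unspun stock. Activity that sediments belongs to particles. Third, cells are pretreated for an hour with 2 µM MCC950, with nigericin confirming that it works. Sensitivity seen only with particulate material points to an artefact. Fourth, immunoblotting should show mature 17-kDa IL-1β.

The evidence rests on inhibitors, one peptide and one cell line, and other laboratories report mixed results, so readers should compare solvents in their own system. Water remains appropriate for demonstrably soluble peptides, and naturally secreted candidalysin may still activate NLRP3 during infection.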